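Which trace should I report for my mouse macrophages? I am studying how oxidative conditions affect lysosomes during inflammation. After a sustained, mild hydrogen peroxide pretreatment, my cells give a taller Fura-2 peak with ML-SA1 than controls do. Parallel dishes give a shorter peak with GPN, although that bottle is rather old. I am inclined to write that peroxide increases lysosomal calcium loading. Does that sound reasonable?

Reporting increased loading would probably reverse the truth. Prolonged oxidation makes TRPML1 open more readily, so lysosomes can leak calcium at rest yet discharge the remainder faster when stimulated. That gain can outweigh partial depletion, even in cells overexpressing the channel. Both of your traces may be right.

Repeat with fresh GPN and nonsaturating ML-SA1 on separate dishes, without external calcium. Normalize each peak above baseline to its untreated control. If they still diverge, report both as suggesting tonic TRPML1 activation, and test that interpretation in your macrophages by endolysosomal patch clamp.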